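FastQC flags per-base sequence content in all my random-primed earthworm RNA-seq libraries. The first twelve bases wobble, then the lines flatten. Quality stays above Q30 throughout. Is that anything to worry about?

No, that is normal for random-primed RNA-seq. Random hexamers do not prime perfectly randomly, so the first twelve or so bases have a skewed composition. FastQC expects an even composition along the read and therefore flags nearly all such libraries. Flat lines afterwards and quality above Q30 are what you want to see.

- Keep those first bases. They are real transcript sequence, and cutting them off does not remove the bias in where reads start.
- Trim any adapters as usual, for example with fastp.
- If you quantify with Salmon, add --seqBias, which models this priming effect.

You can go straight on to assembly or mapping.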